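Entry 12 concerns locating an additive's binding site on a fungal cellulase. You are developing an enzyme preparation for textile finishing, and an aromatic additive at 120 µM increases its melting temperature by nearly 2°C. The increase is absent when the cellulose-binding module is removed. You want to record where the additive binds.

The usual response is to credit the missing module with a site, but nonspecific contact with a detergent can create the same pattern. Melt each construct with vehicle, additive, and 120 µM CHAPS, keeping buffer and solvent constant. Compare the changes from vehicle. Do not borrow a threshold, because published results conflict and detergents may stabilize or destabilize an enzyme by differing amounts. Test yours. If the two substances behave alike, melting has not established specificity. Record a site only when another technique, such as surface plasmon resonance, confirms that binding levels off at a reasonable number of molecules per protein.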